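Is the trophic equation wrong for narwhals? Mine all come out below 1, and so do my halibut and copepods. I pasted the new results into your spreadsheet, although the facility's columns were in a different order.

The column order is almost certainly the problem, with the spreadsheet reading the wrong amino acids as glutamic acid (Glu) and phenylalanine (Phe). The standard equation does tend to underestimate whales, but that wouldn't put them below 1 or take the halibut and copepods with them.

1. Calculate one sample by hand from the facility's original file, using TP = (δ15N Glu − δ15N Phe − 3.4)/7.6 + 1. Glu may be labelled Glx. For example, Glu at 20‰ and Phe at 6‰ give 2.4. If your answer is sensible and the spreadsheet's isn't, you've found the fault.
2. Paste the results into a clean copy, one column at a time, matching the headers. Don't just exchange two columns, because the other amino acids are probably misplaced too. Check that the sample IDs still line up.
3. Click on a trophic position cell and confirm that it points to Glu and Phe in the same row, and that the references to the constants stay fixed down the sheet. The result should now match your hand calculation.
4. If the hand calculation is also below 1, check that you're using the final corrected δ15N values, rather than δ13C or raw output. Glu should be well above Phe, by roughly 11‰ in a grazing copepod and more in the halibut. If it isn't, ask the facility to check its export labels and peak assignments, and what its reference material gave, before paying for any reruns.

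Once it's fixed, expect roughly 2 to 3 for copepods and 3.5 to 4.5 for halibut. The narwhals may still come out around 3, even below the halibut they eat. That is the known cetacean bias, and calls for a cetacean calibration or treating their values as a relative index.

To stop it happening again, have the formulas look up columns by header name, and recheck any earlier batches that were pasted in the same way.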